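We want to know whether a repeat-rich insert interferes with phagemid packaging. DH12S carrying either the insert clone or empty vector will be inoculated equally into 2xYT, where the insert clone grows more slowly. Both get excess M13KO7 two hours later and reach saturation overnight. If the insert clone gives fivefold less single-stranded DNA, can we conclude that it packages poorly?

Best answer: You are treating by the clock, so populations with different growth rates will differ in size at treatment. If subsequent growth adds little productive capacity, that gap survives into the result even after the densities converge.

Your slower clone offers the helper fewer cells, which could lower its yield and pass for a packaging defect. With DH12S and M13KO7, output can depend on how many cells were first infected, possibly because their progeny secrete less. Infection at OD600 0.05–0.1 can give several-fold less than at 0.6, and excess phage won't close the gap.

Infect each culture when it reaches 0.6, in equal volumes, at three to five phage per cell. Don't match densities by diluting afterwards, which can destroy the yield. Since the evidence across labs is mixed, also infect empty vector at 0.1, and compare all three on a gel to see whether density alone could explain such a difference.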